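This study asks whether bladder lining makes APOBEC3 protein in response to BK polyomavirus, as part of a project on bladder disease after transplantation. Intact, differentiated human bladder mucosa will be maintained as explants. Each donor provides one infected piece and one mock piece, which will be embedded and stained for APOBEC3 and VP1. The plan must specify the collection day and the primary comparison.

In intact urothelium, APOBEC3 staining accompanies late cell damage and extrusion, so tissue rich in VP1 at day 14 can still be nearly negative. We will therefore collect at about day 21. The primary comparison will be VP1-negative neighbours of extruding cells against mock epithelium, since those neighbours carry most of the signal. Infected and distant cells will be scored separately. Infected explants lacking both extrusion and APOBEC3 will be classed as probably premature. This timing rests on limited ureter evidence, so we will verify the stage in our first bladder sections.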